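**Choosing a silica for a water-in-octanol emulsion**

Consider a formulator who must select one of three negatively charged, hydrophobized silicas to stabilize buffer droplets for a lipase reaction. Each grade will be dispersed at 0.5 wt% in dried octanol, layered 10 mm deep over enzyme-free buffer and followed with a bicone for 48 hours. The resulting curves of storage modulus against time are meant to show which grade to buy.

These curves are calculated from the torque on a disc oscillating at the interface, so material resting just above the interface can contribute along with anything adsorbed. Silica of this type settles from octanol over buffer, even when the oil starts dry. Expect clouding after about a day and a modulus still climbing after two, probably because the oil absorbs water and sediment gathers within reach of the disc. Ranking the final values could therefore reward the grade that deposits most.

The supply, in monolayers, is roughly

N = f × c × h / (0.6 × ρ × d),

where f is the fraction lost from the oil, c the initial mass concentration, h the oil depth, and ρ and d the particle density and diameter. About a fifth can be lost in a day, which for 30 nm particles here supplies up to about 200 monolayers. Proceed as follows.

1. Stand each grade for 48 hours in dry octanol, buffer-saturated octanol and dry octanol over buffer. Match the cell's material and 10 mm oil depth, since plastic tubes can hide settling.
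2. At intervals, record haze, deposit and supernatant concentration. Take the earliest sign of settling as the onset.
3. If a grade stays dispersed in all three conditions, presaturate the liquids and read its modulus normally. Otherwise, try its most stable condition first, and complete the measurements, including amplitude sweeps, before the onset.
4. Compare pendant drop tension with a particle-free blank, using positively charged silica at neutral pH as a control that lowers it. Credit a settling grade with a film only on independent evidence of this kind. Unchanged tension leaves sparse or slow adsorption possible.
5. Emulsify the real lipase formulation with each grade. With vigorous mixing, negative silica can stabilize such emulsions for weeks despite settling in a still cell.

Buy the grade whose emulsion best survives the required reaction time.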